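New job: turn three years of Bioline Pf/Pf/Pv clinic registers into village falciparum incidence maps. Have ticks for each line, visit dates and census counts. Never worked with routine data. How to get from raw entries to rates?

Count falciparum cases by home village and year, divide by that year's population, and multiply by 1,000.

First turn the ticks into results, checking the column meanings with clinic staff. The HRP2 line, with or without Pf-pLDH, counts as one falciparum case. HRP2 plus Pv is mixed and also counts, while Pv alone doesn't. Exclude invalid tests, and ask whether blank means negative or untested. If patients are identifiable, remove duplicates and repeat positives within 28 days, since HRP2 lingers after treatment.

Code Pf-pLDH without HRP2 as "malaria, species unresolved", because malariae and ovale can also trigger that line. Leave these out of your main falciparum map and show a second version including them. The cross-reaction may not hold everywhere, and some may be HRP2-negative falciparum, so check against any local PCR or expert slide results.

Next, match home villages to census names and coordinates, and project populations to each year. If residence wasn't recorded, map clinic catchments instead.

Plot tests per clinic per month before calculating anything, because stockouts and lost registers look like falling malaria. Treat those gaps as missing, and either estimate them from the same season in other years or compare only months that are complete throughout.

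As an example, 90 cases over three full years in a village of 600 gives 50 per 1,000 person-years. Map the rates in QGIS with one colour scale across years, pooling years for small villages. Label them as clinic-detected incidence, and map testing rates and positivity alongside, since remote villages can look healthy simply because fewer people attend.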